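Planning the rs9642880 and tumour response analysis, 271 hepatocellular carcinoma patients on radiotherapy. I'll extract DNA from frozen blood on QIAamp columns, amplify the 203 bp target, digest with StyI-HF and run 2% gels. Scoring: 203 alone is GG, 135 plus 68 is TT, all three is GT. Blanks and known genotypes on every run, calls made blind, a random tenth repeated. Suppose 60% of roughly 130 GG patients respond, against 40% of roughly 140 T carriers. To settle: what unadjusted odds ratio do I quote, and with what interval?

The comparison depends on separating GG from T carriers correctly. Partial digestion would mainly make TT look like GT, which leaves the patient in the same group. A failed digest could make a carrier look like GG, but the known genotypes would expose a failed run, and the repeats check for sporadic errors. The grouping can stand.

The expected table has 78 responders and 52 non-responders for GG, and 56 responders and 84 non-responders for T carriers. The odds of response are 1.50 and 0.667, giving a ratio of 2.25.

The log odds ratio is 0.811, and its standard error is √(1/78 + 1/52 + 1/56 + 1/84) = 0.249. The 95% limits are 0.811 ± 0.487, which exponentiate to 1.38 and 3.66. With GG as the reference, the same result is 0.44 (0.27 to 0.72).

I'll recalculate from the exact counts, but on these figures I will quote **an unadjusted odds ratio of 2.25 (95% CI about 1.4 to 3.7) for response in GG patients versus T carriers.**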